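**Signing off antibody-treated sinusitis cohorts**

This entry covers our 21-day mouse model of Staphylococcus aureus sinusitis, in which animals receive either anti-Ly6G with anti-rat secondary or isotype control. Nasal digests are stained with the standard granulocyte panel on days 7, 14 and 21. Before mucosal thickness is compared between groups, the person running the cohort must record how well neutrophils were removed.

Most people first compare total neutrophils, but totals conceal which cells were lost.

1. Split intracellular-Ly6G+ neutrophils by Siglec-F, because lengthy treatment may clear positive cells more steadily than negative ones.
2. Record 100 × (1 − mean treated count / mean time-matched isotype count) for both subsets on all three days, because either loss may be temporary.
3. Sign off each subset individually, because unchanged thickness cannot exonerate cells that remained.
4. Check the pattern in your own cohort, because the supporting evidence is sparse and inconsistent across laboratories.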